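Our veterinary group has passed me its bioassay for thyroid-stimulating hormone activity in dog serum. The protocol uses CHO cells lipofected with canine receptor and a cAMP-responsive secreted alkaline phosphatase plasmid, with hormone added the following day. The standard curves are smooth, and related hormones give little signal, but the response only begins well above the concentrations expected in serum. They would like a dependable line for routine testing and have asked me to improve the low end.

First I'll integrate the receptor and remeasure EC50 in the selected pool. A transient assay can hide more than a hundredfold in sensitivity, likely because individual cells take up such different amounts of plasmid. Another DNA titration would leave that unevenness in place, and an amplifier might solve a problem that disappears on integration.

With receptor and reporter in separately marked Sleeping Beauty transposons, my starting recipe for 600,000 cells is 500 ng receptor, 2,000 ng reporter, 250 ng transposase plasmid and 12 µg polyethyleneimine for 16 hours. I'll select for about ten days, starting from 5 µg/mL blasticidin and 2.5 µg/mL puromycin and adjusting until untransfected CHO cells die.

Next come full 24-hour hormone curves in triplicate, with lipofected and receptor-free cells alongside. Support for a large gain is narrow, so I won't assume one for this receptor. Serum-level doses must give graded signals more than three standard deviations above the vehicle mean.

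For the routine line, I'll screen a few dozen clones and check the best with a receptor antagonist, in dog serum and over passages. Amplification waits unless those cells fall short.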